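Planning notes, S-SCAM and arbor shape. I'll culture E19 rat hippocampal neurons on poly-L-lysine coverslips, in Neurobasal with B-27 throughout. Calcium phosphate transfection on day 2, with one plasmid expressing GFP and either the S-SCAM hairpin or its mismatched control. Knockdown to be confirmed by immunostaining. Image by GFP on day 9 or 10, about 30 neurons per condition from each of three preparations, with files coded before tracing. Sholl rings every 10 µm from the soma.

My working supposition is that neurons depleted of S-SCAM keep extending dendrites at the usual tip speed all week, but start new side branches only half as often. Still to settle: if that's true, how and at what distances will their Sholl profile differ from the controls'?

A Sholl ring counts the dendrites crossing a given radius. Tip speed determines how far the arbor can reach, while branching determines how many processes cross each ring within that reach. The innermost rings mostly count primary dendrites, which the supposition leaves unchanged. Farther out, crossings increasingly come from side branches, and the deficit compounds because a missing branch also removes its descendants.

One risk is that knockdown takes a few days to develop, so early branches will form normally. To erase the difference, most branching would have to finish by about day 4 or 5. These neurons continue to elaborate substantially after that, so the delay should only soften the effect.

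Another is that fewer branches could make the arbor appear shorter. The outermost rings are generally reached by the oldest, continuously extending tips, which are present in both groups. Side branches start later and usually behind those tips, so they seldom set the maximum radius. Having fewer candidates for the longest path may trim it slightly, but should not cause a large contraction. The axon must be excluded from tracing, since it would swamp this distal comparison.

The knockdown profile should therefore begin close to the control at 10 to 20 µm, rise less steeply, and form a lower, flatter peak, possibly a little nearer the soma. The largest absolute gap should lie around and just beyond the control peak, roughly 40 to 100 µm out, depending on how large the cultures' arbors grow. Crossings there will not necessarily halve, because primary dendrites and early branches dilute the effect while lost higher-order branches amplify it. A reduction of a quarter to a half is a reasonable rough expectation. The curves should then converge distally and reach zero at about the same radius, giving a sparser arbor with nearly normal reach.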